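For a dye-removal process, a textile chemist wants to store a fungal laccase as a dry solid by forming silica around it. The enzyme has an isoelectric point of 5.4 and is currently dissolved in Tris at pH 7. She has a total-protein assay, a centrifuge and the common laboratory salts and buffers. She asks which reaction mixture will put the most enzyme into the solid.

Any enzyme missing from the solid remains in the liquids, so the captured fraction equals 1 − (protein in supernatant and wash)/(protein added). At pH 7, laccase and silica are both negative, which is probably why Tris can leave such proteins almost wholly uncollected. Magnesium may add precipitate while capturing little enzyme, so appearance cannot replace that calculation. Begin instead with plain 50 mM glycine, keeping the pH at 7.4, where capture can approach completion. Few proteins support this choice, so calculate the fraction for both buffers at 1 mL before committing the batch.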